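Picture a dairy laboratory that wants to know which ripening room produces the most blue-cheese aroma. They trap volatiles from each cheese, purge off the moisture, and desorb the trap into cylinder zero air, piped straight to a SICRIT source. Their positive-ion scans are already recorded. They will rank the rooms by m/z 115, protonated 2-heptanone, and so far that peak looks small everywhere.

That ranking could rest on almost nothing. In such dry air, the main proton donor can be m/z 29, probably N₂H⁺. It releases over 300 kJ/mol on protonating a ketone, so 115 largely breaks into 45 and 55, as though you had applied collision energy. Searching for an NO⁺ adduct is unlikely to rescue you. Check a blank for 29, then humidify the carrier, hold it steady and rerun standards and samples. The mechanism is inferred, so confirm that 115 returns before you rank any rooms.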